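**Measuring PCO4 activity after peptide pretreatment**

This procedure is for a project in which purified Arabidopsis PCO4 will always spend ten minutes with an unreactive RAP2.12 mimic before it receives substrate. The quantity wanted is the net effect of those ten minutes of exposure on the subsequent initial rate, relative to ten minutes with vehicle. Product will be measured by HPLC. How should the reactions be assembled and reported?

Preincubate the enzyme with the mimic and start with substrate, in the ordinary way. This order can mislead in an inhibitor screen, where mimics give PCO4 several times the held control's rate and get labelled as activators. Here the effect of prior exposure is itself the question, so the comparison is right whether the mimic stimulates the enzyme or preserves it.

1. Split one enzyme dilution between mimic and vehicle tubes, so that both begin with equal activity and cofactors.
2. Hold each for exactly ten minutes at the project's temperature, staggering the starts, because the exposure defines the measurement.
3. Add the same substrate mix to each, so that only the treatment differs.
4. Quench several early samples and fit the linear portion, since substrate depletion would shrink a real difference.
5. Repeat with independent dilutions to estimate the variation.
6. Divide the treated rate by the vehicle rate. Even a severalfold rise is a valid answer, so report the ratio as the net effect of pretreatment, together with the time, temperature and concentrations.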